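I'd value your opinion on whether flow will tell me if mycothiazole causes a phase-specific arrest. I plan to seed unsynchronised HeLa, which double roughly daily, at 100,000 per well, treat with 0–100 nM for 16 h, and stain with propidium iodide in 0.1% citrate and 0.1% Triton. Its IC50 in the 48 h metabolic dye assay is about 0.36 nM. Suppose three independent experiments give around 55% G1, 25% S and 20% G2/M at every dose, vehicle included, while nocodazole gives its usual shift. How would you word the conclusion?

Let's follow the cells from well to histogram. First, they need time to reach a block. Sixteen hours is about two thirds of a cycle, so a prompt G2/M block would lift that fraction from 20% to well over half, while a G1 block would largely drain S phase. Even a block operating for only the last four hours should move roughly ten percentage points. Our top dose is nearly 280 times the metabolic IC50, so underdosing is unlikely, although an arrest beginning after harvest remains possible.

Next we collect and stain. Rounded mitotic cells can leave with the medium, and citrate with Triton releases nuclei, so mitotic chromosomes could scatter into the debris gate. To hide an arrest, we would have to lose nearly all the accumulated cells. Nocodazole gives its usual shift through the same procedure, which argues strongly against that. We should still pool floating and attached cells.

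Finally, we turn events into percentages, which discards total cell number. Cells slowed evenly throughout the cycle could give the same histogram, so we cannot infer normal proliferation. That does not undermine the test for accumulation in one phase.

So flow does answer our question, and we can write: "Mycothiazole at up to 100 nM for 16 h caused no detectable phase-specific arrest in asynchronous HeLa cells, whereas nocodazole produced the expected G2/M accumulation." We would need cell counts or later samples only to extend that claim to growth rate or delayed effects.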